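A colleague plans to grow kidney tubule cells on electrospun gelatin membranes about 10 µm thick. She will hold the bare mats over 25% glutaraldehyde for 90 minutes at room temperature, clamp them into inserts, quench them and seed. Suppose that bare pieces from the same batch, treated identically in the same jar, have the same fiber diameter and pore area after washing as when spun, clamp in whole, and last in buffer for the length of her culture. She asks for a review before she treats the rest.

The step to examine in a plan like this is the vapor treatment. Glutaraldehyde solution gives off humid vapor, which can swell thin gelatin fibers and merge them, sometimes into a continuous sheet. Mats of this thickness can also be awkward to mount. When either trouble appears, the first thing to try is spinning the gelatin onto a much thicker mat of polyvinylpyrrolidone (PVP) fibers. Gelatin on that backing retains its fiber shape through one to two hours of vapor, while the PVP turns into a film that can support mounting and then dissolve.

Her bare pieces, however, already answer both concerns. They come from the same batch, receive the same exposure, and emerge with their fibers and pores unchanged. They also go into the clamps whole and last long enough. A backing would add spinning time and a brittle layer while having nothing to fix.

She should look at the fibers again if she changes the gelatin or crosslinker, or lengthens the exposure. For this batch, she should go ahead with bare mats as planned.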